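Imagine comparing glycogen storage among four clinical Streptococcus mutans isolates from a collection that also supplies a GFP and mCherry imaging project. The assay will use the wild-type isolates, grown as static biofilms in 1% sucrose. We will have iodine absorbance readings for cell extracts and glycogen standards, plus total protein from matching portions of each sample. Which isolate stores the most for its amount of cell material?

Begin with the cells that produce the signal. Had they been fluorescent transformants, we would need to ask whether they represented their parents, since one isolate can grow as a lawn with a GFP construct and in clumps with an mCherry construct. These are wild-type cells. With no transformation in their history, they need neither a parent comparison nor a reporter swap, and the ordinary calculation applies.

Iodine forms a colored complex with glycogen. Within the linear range, absorbance is A = b + kc, where c is concentration and the standards give the intercept b and slope k. Hence c = (A − b)/k.

An extract of volume V, diluted by a factor d before reading, contains cdV of glycogen equivalents. That amount rises with both storage per cell and the quantity of cells harvested. Dividing by the protein P in an equivalent portion adjusts for the harvest:

Glycogen per unit protein = (A − b)dV/(kP).

Harvest all isolates at the same age, extract them identically, and compare this ratio across independent cultures.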